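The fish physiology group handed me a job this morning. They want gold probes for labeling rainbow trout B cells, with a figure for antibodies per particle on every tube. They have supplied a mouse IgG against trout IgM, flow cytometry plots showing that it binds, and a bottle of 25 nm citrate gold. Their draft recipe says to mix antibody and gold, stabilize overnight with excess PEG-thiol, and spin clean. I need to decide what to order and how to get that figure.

What worries me is that nothing in their recipe anchors the IgG. Going on first, below saturation, does not make it safe. After a night with that much thiol and a wash, there may be too little left to detect, presumably because sulfur wins the surface. A PEG tether ending in sulfur should hold on to about half, so my key purchase is 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate.

On day one, I will set up 2.5 moles of linker per mole of IgG in HEPES-buffered saline at pH 8.6, to react overnight at 4 °C.

On day two, I will give it two hours with bare gold at 4 °C, trying inputs around ten IgGs per particle and staying below any that aggregate. Excess 5 kDa methoxy-PEG-thiol then goes in for another night at 4 °C. Findings elsewhere disagree about how badly adsorbed antibody fares, so I will check with a parallel tube of unmodified IgG. I will also assay supernatants from either side of the backfill to trace losses.

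On day three, I will wash by centrifugation and find the particle concentration at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹. Five IgGs per particle would give about 1.2 µg from 10¹² particles, which sets my gel loading. I will strip with DTT, heat in SDS at 95 °C for 15 minutes, pellet the gold, and run the liquid on SDS-PAGE with fluorescent staining. I need unmodified and PEGylated standards because they migrate differently.

The number for the label is protein mass divided by 150,000 g/mol, divided again by the moles of particles stripped for that lane. If a lane is blank, I can only claim less than the lowest standard I can see. Every batch gets its own measurement.

Before handing anything over, I will test it on trout cells beside PEG-only gold, since binding soluble IgM would not prove that it labels cells.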